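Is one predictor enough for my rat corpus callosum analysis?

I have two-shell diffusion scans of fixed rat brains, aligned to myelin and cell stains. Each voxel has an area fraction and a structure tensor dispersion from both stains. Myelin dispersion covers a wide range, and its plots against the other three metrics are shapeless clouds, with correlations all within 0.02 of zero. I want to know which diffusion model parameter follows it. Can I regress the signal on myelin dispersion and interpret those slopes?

Yes, the single regression is suitable here.

It goes wrong when the more dispersed voxels also contain less myelin. The slope then picks up a small density-related fall in the spherical mean. Since that mean is the main thing separating dispersion from axon loss, the result can confidently favour extra-axonal space replacing axons. Your dispersion values are uncorrelated with myelin density and both cell metrics, so adding those predictors would leave the slope essentially where it is.

You can proceed as follows.

1. Reduce each shell to its rotationally invariant l=0 (mean) and l=2 (anisotropy) measures.
2. Regress each measure on centred myelin dispersion with an intercept. The intercepts form your baseline signal.
3. Multiply the slopes by the span between the 0.1th and 99.9th percentiles of dispersion to get Δy. Resample voxels with replacement and refit to estimate its covariance C.
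4. Draw about 20,000 model parameter sets from priors appropriate to fixed rat tissue. Nudge each parameter in turn, moving fractions in opposing pairs so that they still total one.
5. Learn the mean μ and covariance Σ of each signal derivative as functions of baseline signal, and evaluate them at yours.
6. Score every candidate using Δy ~ N(aμ, a²Σ + C). Integrate over positive and negative change sizes a, then divide by the total score.
7. Plot the winner's predicted pattern against your measured one and calculate their chi-squared distance.

Keep that last step, because the best of several poor candidates can still receive nearly all the probability. If orientation dispersion is responsible, anisotropy should fall while the mean stays effectively constant in both shells. If no candidate matches, call the effect unexplained.

This scoring has had limited validation and considers only one parameter or fraction swap at a time. It also cannot account for features your stains miss, such as unmyelinated axons.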